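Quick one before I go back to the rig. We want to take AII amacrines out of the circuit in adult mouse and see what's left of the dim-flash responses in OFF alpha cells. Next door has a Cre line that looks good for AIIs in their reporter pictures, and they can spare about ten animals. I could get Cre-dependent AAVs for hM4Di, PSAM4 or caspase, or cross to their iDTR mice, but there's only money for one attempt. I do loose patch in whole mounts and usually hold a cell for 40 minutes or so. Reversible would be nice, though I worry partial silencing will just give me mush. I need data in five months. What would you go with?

I'd go with PSAM4-GlyR. With ten animals, having each cell as its own control is worth a lot, and a chloride shunt is a better bet than hM4Di in an electrically coupled cell.

Inject two mice now, intravitreally, with 1 to 1.5 µl of a fluorescently tagged construct in AAV2 or 7m8 at a few times 10^12 vg/ml. At four weeks, check coverage and specificity, since reporter pictures include developmental Cre expression. Then inject the rest, leaving about two months for recording.

Record in densely transduced patches, locating fluorescence by two-photon or afterward to preserve dark adaptation. Allow ten minutes for baseline, ten for agonist and twenty for washout. Start around 10 to 50 nM uPSEM792, including Cre-negative controls. Washout can be slow, so use one cell per piece.

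To guard against mush, measure full flash intensity series and voltage-clamp a few OFF alphas to confirm that dim-flash inhibition disappears. Track baseline firing too, since losing tonic glycine will shift it.

If the pilot shows good coverage but weak silencing, caspase is the better tool, should funds stretch, though it allows weeks of remodeling. I'd skip iDTR, because breeding consumes three months and developmental Cre expression could kill other cell types.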